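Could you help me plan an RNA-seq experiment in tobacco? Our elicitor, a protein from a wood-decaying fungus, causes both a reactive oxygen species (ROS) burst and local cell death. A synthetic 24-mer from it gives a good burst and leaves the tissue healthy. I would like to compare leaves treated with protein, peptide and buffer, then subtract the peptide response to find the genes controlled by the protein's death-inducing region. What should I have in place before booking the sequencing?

Your subtraction assumes that the 24-mer lacks the sequence needed for death, and a healthy leaf cannot establish that. A segment can give only ROS as a free peptide yet kill when fused to a carrier. You could end up attributing a difference in format to a second region that does not exist. Settle this first.

1. Make the decisive reagent by expressing exactly those 24 residues in E. coli behind an N-terminal His tag and maltose-binding protein (MBP). Purify on nickel resin, keeping MBP attached.

2. Meanwhile, refine the ROS core with peptides. Screen overlapping 30-mers on leaf discs with luminol at 1 µM, repeat negatives at 10 µM, and trim the active overlap while comparing half-maximal concentrations (EC50). Prepare fusions of this core, a version extended by four native residues at each end, and serial truncations.

3. Find the whole protein's EC50 for death over approximately 1 nM to 1.5 µM. Choose a common fusion molarity well above it, for example 1 µM if it is tens of nanomolar.

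4. Infiltrate matching free and fused segments, with full-length fusion and identically purified MBP on every leaf. Read days two to five in three independent experiments.

5. Accept inactivity at that dose only when a fusion repeatedly behaves like MBP and a longer one kills. Confirm the insert by mass, as gels hardly resolve it.

6. Substitute alanines, reading death with fusions and ROS with peptides. Common essential residues favor one epitope. Check that inactivating substitutions eliminate both responses in the complete protein, and record each minimum with its readout, format and dose.

If the fused 24-mer kills, drop the subtraction. Comparing that fusion with an inactive alanine variant and MBP would instead identify genes responding to the epitope. This format effect is documented in only one family and its cause is untested, so let your own leaves decide.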